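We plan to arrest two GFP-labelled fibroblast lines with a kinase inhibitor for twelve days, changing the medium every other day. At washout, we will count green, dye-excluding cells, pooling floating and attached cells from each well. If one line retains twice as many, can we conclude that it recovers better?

Losing loosely attached cells at harvest is the usual worry, but your pooling covers that.

My concern is that looking intact is easier than functioning, so appearance tends to overstate success. Some mutant plant chromosomes seem repaired in the first meiotic division, only to fragment in the second. Your green cells likewise have yet to attempt division, and you might favour a line that merely lingers.

For your fibroblasts this is a suspicion. In Leishmania, drug-arrested cells can keep GFP and exclude dye yet mostly fail to regrow, inexplicably reversing the ranking of lines.

To settle it, wash about twelve independent wells per line and schedule, with untreated controls. Check weekly for multiplication, passage the positives and keep the negatives. Compare the fractions regrown by a preset day, with binomial intervals, before saying which recovers better.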